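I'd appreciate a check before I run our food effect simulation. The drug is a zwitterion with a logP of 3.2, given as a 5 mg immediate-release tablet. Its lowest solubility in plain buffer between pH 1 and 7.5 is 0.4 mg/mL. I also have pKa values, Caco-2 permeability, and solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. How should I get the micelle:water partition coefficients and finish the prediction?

A quick fit to standard media can overpredict fasted exposure and understate the food effect when a lipophilic zwitterion relies on micelles to dissolve. Those media lack fatty acids, and oleic acid can lower fasted micellar solubility by about half. That error reaches the prediction when fasted absorption is limited by solubility.

Your buffer value rules this out. At 0.4 mg/mL, 250 mL of fluid can dissolve 100 mg, which is twenty times your dose, without any micelles. Even losing the whole micellar contribution would leave ample capacity. Use the standard measurements you already have.

1. Confirm that the solubility samples reached equilibrium with solid remaining, and take their final pH values for the calculation.

2. Use the buffer solubility and pKa values to obtain the neutral aqueous solubility, S0, and the ionized aqueous solubility, Si, at each pH.

3. Fit the two biorelevant values together to S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). Kn and Ki are the neutral and ionized partition coefficients, W is 55.6 M, and B is 0.003 M for FaSSIF and 0.015 M for FeSSIF.

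4. Check that the fit reproduces both measurements. If they barely exceed the buffer values, the coefficients will be loosely determined, which has little consequence for dissolving this dose.

5. Enter the coefficients with your permeability, tablet properties and disposition parameters, and simulate fasted and fed dosing with the usual physiology.

6. Verify that the simulated dose dissolves completely in both states. Report the fed-to-fasted ratios of AUC and Cmax, together with the change in time to peak, and compare them with clinical data when those become available.

Expect little food effect from solubilization, although slower gastric emptying may delay and lower the peak. There is no need to prepare additional media for this tablet.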